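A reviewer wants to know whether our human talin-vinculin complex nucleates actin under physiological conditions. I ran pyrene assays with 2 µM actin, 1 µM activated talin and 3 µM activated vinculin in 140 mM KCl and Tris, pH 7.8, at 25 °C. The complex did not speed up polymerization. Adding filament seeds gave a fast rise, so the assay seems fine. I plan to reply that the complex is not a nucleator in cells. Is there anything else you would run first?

Hold that reply, because your buffer could give this result with perfectly active proteins. In cool, alkaline conditions, expect salt screening to erase talin-vinculin nucleation by roughly 75 mM KCl. At body temperature and neutral pH, which favor actin assembly, it can be strong at 100 mM. Your seeds show only that the actin can elongate. The first two steps below matter most.

1. Move temperature, pH and salt together. Use 37 °C and pH 7.0 with 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.
2. Test the same protein batches in 25 mM KCl at pH 7.8 and 20 °C. This is your positive control for the complex.
3. Set each pH at its running temperature. Tris loses about 0.03 units per degree of warming, so consider MOPS. Prewarm the main reaction and put a probe in the cuvette.
4. Before committing protein, try 1.5–2.5 µM actin alone. It assembles faster when warm, so go lower if you miss the lag.
5. In both buffers, compare actin alone, talin, vinculin and the pair, titrating vinculin over a few micromolar. Report each maximum slope divided by the actin-only value from the same conditions.
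6. If neither buffer shows stimulation, inspect the preparations and constructs. Talin must be released from autoinhibition, beyond having its vinculin-binding sites exposed, and vinculin needs both head-tail contacts broken.
7. If the warm reaction works, approach 150 mM KCl while holding temperature and pH. Activity above 100 mM is not established, so you will have to locate the limit.
8. Verify new filaments by TIRF counting. Assay capping separately by elongation from about 100 pM spectrin-actin seeds, since it can survive salt that stops nucleation.
9. Repeat with profilin, expecting much less nucleation, before making any claim about cells.

Tell the reviewer that your conclusions concern constitutively active mutants, and that this design cannot separate the contribution of warming from that of pH.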